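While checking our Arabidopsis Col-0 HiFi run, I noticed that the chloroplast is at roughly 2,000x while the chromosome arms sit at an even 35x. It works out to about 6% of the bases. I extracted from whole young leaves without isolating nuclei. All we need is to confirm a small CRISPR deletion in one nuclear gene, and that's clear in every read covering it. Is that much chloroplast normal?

Yes, that's entirely normal, and 6% is on the modest side for whole Arabidopsis leaves. Each leaf cell contains many chloroplasts, each with multiple copies of its genome, so a total DNA extraction always brings plenty along.

Your numbers also agree with each other. The chloroplast genome is about 154 kb, so 2,000x is roughly 310 Mb of sequence, while 35x across a 135 Mb nuclear genome is about 4.7 Gb. That puts the chloroplast at just over 6% of the total.

The only cost is that small share of your yield. An even 35x of HiFi is ample for this job, and with the deletion clear in every read covering the site, you have your confirmation, consistent with a homozygous edit. There's no reason to isolate nuclei or resequence. Keep the chloroplast in your mapping reference so those reads have the right place to go, save an IGV screenshot and the exact deletion coordinates, and carry on with the line.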